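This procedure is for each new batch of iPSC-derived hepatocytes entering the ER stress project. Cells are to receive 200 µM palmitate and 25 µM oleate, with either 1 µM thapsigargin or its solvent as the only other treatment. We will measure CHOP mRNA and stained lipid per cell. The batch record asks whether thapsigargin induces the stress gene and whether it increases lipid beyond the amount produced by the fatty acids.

Use the single high load as written. Palmitate needs lowering to 0–50 µM when an experiment depends on TUDCA rescue, because 200 µM conceals that rescue in the iPSC-derived line where it has been characterized. This procedure involves no chaperone. Both questions concern what thapsigargin adds, and a matched fatty-acid-only control answers them directly.

1. Seed replicate wells at equal density on two plates, one for RNA and one for imaging. The measurements are taken at different times, and extraction destroys the cells.

2. Prepare one lot of medium containing 200 µM palmitate and 25 µM oleate on albumin, then divide it. Sharing the preparation keeps differences in fatty acid delivery from being mistaken for a drug effect.

3. Add 1 µM thapsigargin to one portion and an equal volume of solvent to the other. This pairing matters most. Fatty acids by themselves give roughly half the full lipid signal, so a comparison with untreated cells would overstate thapsigargin's contribution.

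4. Include carrier wells with the same albumin and solvent. These establish the batch's baseline and show whether fatty acid loading worked.

5. Harvest the RNA plate at 4 hours and measure CHOP against stable reference genes. Express the full cocktail relative to fatty acids alone, so that any induction by palmitate is accounted for.

6. Fix and stain the imaging plate at 18 hours. Use the same unsaturated exposure for all wells, and record nuclear counts as well as lipid per cell, because cell loss can distort whole-well totals.

7. Subtract the fatty-acid-only lipid value from the full-cocktail value. The difference is the lipid that thapsigargin adds at this load, and should be judged against the spread among replicates.

8. Enter both comparisons in the batch record. If CHOP and lipid each clearly exceed their fatty-acid-only values, answer yes to both questions and release the batch.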